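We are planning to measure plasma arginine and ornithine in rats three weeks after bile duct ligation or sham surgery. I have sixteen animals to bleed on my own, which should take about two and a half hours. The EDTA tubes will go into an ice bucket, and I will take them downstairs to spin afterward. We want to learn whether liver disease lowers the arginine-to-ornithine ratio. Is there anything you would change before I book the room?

Bring a centrifuge into that room and spin each rat's blood as you draw it. In mouse blood, a couple of hours on ice can remove most of the arginine and double the ornithine, probably because arginase keeps working. That evidence is preliminary and does not establish the rate in rats. However, liver injury raises plasma arginase, so your ligated group could lose more arginine in the bucket and give you the very result you expect.

Space out the animals or borrow a colleague. After each spin, transfer the plasma, quick-freeze it for storage at −80°C, and note the elapsed time. Ask the analyst to precipitate the proteins promptly after thawing.

If you must spin in batches, test that schedule beforehand in several ligated and several sham rats. Divide each draw, separate one half at once, and leave the other on ice for the full two and a half hours. Batch only if the shift in both groups is small compared with the disease effect you hope to detect.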